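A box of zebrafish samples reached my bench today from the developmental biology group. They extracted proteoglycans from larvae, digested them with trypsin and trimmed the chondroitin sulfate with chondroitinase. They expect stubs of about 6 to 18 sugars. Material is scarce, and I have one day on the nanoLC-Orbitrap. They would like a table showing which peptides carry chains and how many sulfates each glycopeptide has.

I am inclined to protect the sulfates by using negative mode, but I should separate ionization from fragmentation. HCD strips sulfate extensively, while gentle nanospray appears to leave most of it attached. One positive run can therefore give me the peptide from fragments and the count from the intact precursor. Negative mode would weaken sequencing, and switching would waste time I need for faint ions.

1. I will use C18 with 0.2% formic acid solvents, spray near 1.8 kV, and collect MS1 over m/z 600–2000 at 120,000 resolution.

2. I will fragment charges 2+ to 7+ in a three-second cycle, recording HCD at 30% and 40% energy and 30,000 resolution from m/z 100.

3. I will search semitryptic zebrafish peptides for serine additions of 993.2809 + 379.1115k + 79.9568s. Here k counts disaccharides beyond the unsaturated hexasaccharide, and s counts sulfates from zero to k + 3. The whole glycan will be a neutral loss, with tolerances of 5 ppm for precursors and 20 ppm for fragments. I will follow disaccharide and sulfate increments manually for longer chains.

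4. I will demand three or more b/y ions, the bare peptide or a linker ladder, and m/z 362.11. An additional 380.12 supports at least eight sugars.

5. I will take the count from the neutral monoisotopic precursor mass M, after removing adducts and other modifications, as s = (M − peptide − 993.2809 − 379.1115k)/79.9568. An integer must fit within 10 ppm, however few sulfates the fragments show.

6. I will look for phosphate posing as sulfate. Phosphoxylose adds 212.0086 Da to the bare peptide, whereas sulfated xylose adds 211.9991 Da.

7. I will overlay chromatograms 79.9568 Da apart. Separate peaks support real forms, while exact tracking may mean source loss. Any decorin should show roughly one sulfate per GalNAc near the linker. If loss looks substantial, I will soften the source and mark existing counts as minimums.

That last check matters because the evidence comes from one setup without a direct polarity comparison. I will also tell the group that locating the sulfates would probably need negative-mode fragmentation.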